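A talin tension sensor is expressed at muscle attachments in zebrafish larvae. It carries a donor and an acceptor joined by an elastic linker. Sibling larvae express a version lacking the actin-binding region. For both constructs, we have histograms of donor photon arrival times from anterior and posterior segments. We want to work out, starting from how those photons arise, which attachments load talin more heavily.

The usual calculation averages each decay and subtracts the truncated construct's lifetime, but neither number need reflect force alone.

Energy transfer at rate k gives 1/τ = 1/τD + k, where τD is the donor-only lifetime. Hence efficiency is E = 1 − τ/τD. Tension lowers k and lengthens τ, so unloaded controls usually read shorter. However, k also depends on conformation, which truncation might change. Subtraction therefore yields the force effect plus an unknown offset. Two mouse nuclear envelope sensors even show the opposite order, although evidence is limited and the cause unproven.

It follows that the baseline needs testing. Donor-only should read longest. The control should localise like the sensor, stay constant between segments and have the shorter mean. Rho-kinase inhibition should move the sensor towards it, and stretch should change the sensor's mean or variance.

Tissue also emits fast autofluorescence, making the decay A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response. Averaging both terms underestimates τ. Instead, fit the whole field, fix τauto, and extract τsignal for each attachment. Compare the same sensor between segments, with larvae as replicates.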